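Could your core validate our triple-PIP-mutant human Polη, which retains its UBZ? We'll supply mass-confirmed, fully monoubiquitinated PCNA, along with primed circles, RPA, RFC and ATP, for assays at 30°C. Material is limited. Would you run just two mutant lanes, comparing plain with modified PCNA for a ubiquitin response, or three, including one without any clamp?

Incomplete ubiquitination often spoils such comparisons, but your mass confirmation settles that.

The two-lane design, though, has the partner on the substrate in both conditions. Any burden common to both is then invisible, and a backup binding site may be unable to lift it. For your protein, that burden is probably a loaded ring crowding the primer end. We would see two weak lanes with no rescue, and could wrongly blame poor activity or a damaged zinc finger.

We'll run three. With no PIP box left, Polη gets no stimulation through its UBZ, and either clamp lowers extension below the clamp-free level. We will compare the clamp-free lane with a reference preparation to judge catalysis, and run wild type with the same reagents to show that loading works. Normal basal activity with a reduction in both clamp lanes will count as a pass.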